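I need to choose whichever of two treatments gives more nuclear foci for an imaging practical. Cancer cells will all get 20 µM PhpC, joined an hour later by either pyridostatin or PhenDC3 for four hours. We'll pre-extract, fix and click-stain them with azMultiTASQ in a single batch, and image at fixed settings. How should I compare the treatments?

Variation between staining runs is the obvious concern, but your single batch removes it.

You do have a pretreatment that can shift the readout by itself, which misleads when only one side of a comparison receives it. For unknown reasons, PhpC can increase azMultiTASQ foci, so comparing PhpC plus stabilizer with stabilizer alone can conceal suppression.

Both of your groups, however, get identical PhpC exposure, and you only want to know which ends up with more foci. Any that PhpC contributes are a legitimate part of what your students will see.

Compare the two directly. Count nuclear foci at one threshold, leaving out nucleoli, repeat in independent cultures, and choose the treatment with the consistently higher mean.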